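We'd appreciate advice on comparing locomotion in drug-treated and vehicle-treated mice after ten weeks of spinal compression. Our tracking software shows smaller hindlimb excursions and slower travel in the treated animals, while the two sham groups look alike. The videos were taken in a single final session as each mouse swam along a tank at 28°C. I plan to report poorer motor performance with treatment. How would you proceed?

Your reading is reasonable. Reduced limb movement can mislead on a walkway, where a drug that increases pain may make capable mice guard their paws and appear weaker. Your mice were swimming, so the paw loading behind that reversal was essentially absent. A single final session also provided no ongoing exercise that might act as rehabilitation.

Proceed with your comparison. Keep continuous swims without wall contact, divide distance by time, and average within each mouse. Compare each arm with its shams, and report the reduction in motor performance with its confidence interval.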